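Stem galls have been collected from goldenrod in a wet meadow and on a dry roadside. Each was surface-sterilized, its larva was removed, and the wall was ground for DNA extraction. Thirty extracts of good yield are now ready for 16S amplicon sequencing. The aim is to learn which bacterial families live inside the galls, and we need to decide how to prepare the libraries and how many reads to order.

General primers copy bacterial, chloroplast and mitochondrial genes, yielding B, C and M reads. The useful fraction is f = B/(B + C + M), so D bacterial reads cost D/f total reads.

Primers 799F/1193R reduce C, and excising the shorter, bacterial band reduces M. Because labs' outcomes range from almost no host to over 90%, measure f by sequencing a pilot.

If C or M remains large, add oligos matching that host organelle's rRNA gene to the first PCR. Capped with 3′ C3 spacers, they obstruct copying without priming. Blocking both can raise f roughly twentyfold, but resequence to check.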